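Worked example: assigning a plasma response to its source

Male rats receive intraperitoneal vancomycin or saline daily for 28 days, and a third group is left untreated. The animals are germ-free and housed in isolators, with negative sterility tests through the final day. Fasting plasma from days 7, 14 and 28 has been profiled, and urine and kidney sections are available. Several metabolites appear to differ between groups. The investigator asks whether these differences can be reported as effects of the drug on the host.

Plasma profiles of this kind arise from the combined effects of diet, tissue metabolism, excretion and, in ordinary rats, intestinal bacteria. An antibiotic can change the profile by acting on either the animal or its microbes.

In colonized rats, injection does not reliably separate those actions. Repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much as oral dosing does, despite leaving mainly in urine. Passage through bile is a possible but unproven explanation. Even the absence of a rise in taurine-conjugated primary bile acids, the more selective sign of gut exposure, does not exclude a microbial contribution.

These rats, however, remained germ-free throughout. Any drug reaching the intestine found no bacteria to disturb, so the ordinary comparison with vehicle answers the question.

1. Confirm that fasting and collection times matched across groups, and exclude analytes that cannot be reliably quantified. Bacterial products such as deoxycholic acid should be essentially absent in every group.
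2. Convert each measurement to log10(value / median of untreated rats on the same day).
3. Fit a mixed model with fixed effects for treatment and day and a random effect for animal.
4. Contrast vancomycin with saline, which accounts for handling and injection. Raise 10 to the power of each contrast to obtain a fold change, give confidence intervals, and adjust for testing many metabolites.
5. Read the results alongside urinary injury markers and kidney histology. Vancomycin can be nephrotoxic, and reduced clearance may explain some plasma changes.

Differences supported by this analysis can be reported as host responses. Neither fecal drug assays nor an oral comparison arm is needed for that attribution. State that the conclusion concerns germ-free rats, whose physiology differs from that of conventional animals.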